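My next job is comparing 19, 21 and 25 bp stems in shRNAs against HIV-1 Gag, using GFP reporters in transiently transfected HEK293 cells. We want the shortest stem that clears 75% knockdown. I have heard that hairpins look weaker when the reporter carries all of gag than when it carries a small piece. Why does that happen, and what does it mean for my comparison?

The drop is real for most hairpins, averaging around 15 percentage points, but its cause is unsettled. Insert length, distance from GFP or both are the likeliest explanations. Interference from the surrounding HIV-1 sequence is also possible. Splitting the target helps whichever is right, and using whole gag could make me reject a perfectly adequate stem.

I will put each site in a 425–650 bp fragment after GFP's stop codon and test all its stem variants there. Then I will choose the shortest passing stem that also suppresses the native transcript.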